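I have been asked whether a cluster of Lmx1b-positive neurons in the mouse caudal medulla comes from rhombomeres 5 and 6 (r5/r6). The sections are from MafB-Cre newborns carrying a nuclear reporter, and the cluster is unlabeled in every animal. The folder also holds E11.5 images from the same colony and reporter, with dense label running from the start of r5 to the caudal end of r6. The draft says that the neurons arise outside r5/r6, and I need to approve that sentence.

Could an r5/r6 progenitor have escaped labeling? That would worry me with TgHoxa3-Cre, which recombines r5 and rostral r6 but misses caudal r6, so that whole populations can stay dark. I would then need a driver with verified full coverage before excluding these segments.

These animals carry MafB-Cre, however, and the embryo images already confirm complete coverage with our reporter and background. The ordinary reading holds. I will record the fraction of the cluster's Lmx1b-positive cells that are labeled in each animal and approve the sentence, with no further crosses.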